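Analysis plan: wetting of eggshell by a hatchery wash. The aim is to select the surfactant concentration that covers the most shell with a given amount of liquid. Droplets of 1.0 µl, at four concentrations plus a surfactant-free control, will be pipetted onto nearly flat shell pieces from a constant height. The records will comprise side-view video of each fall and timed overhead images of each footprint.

Because these surfactant solutions are pipetted, droplets may enclose air, more frequently as concentration rises. An inflated pre-impact diameter could lower the conventional spread-to-droplet diameter ratio despite greater coverage. Concentrations will therefore be ranked by overhead footprint area, A, at one fixed time after settling.

Normalised values will be √(4A/π)/Dₗ, where Dₗ = (6V/π)^(1/3), or 1.24 mm for this dose. As the concern rests on limited observations with leaves, we will screen airborne frames for bubbles, compare imaged diameters with Dₗ, and confirm the ranking among bubble-free droplets.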